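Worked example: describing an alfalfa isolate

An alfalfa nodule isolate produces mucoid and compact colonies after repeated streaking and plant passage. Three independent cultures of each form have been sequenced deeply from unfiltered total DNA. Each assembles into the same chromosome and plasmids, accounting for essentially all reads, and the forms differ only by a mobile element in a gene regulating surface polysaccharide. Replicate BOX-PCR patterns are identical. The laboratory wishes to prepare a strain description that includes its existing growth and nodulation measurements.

Describe the isolate as one strain with two colony forms.

Recurrence alone would not justify this conclusion. Different bacteria sometimes remain attached during streaking, found colonies together and share nodules. When two types persist and their genetic relationship is unknown, or replicate fingerprints disagree markedly, the culture should be regarded as a possible mixture. A colony is then vortexed with sodium deoxycholate for five minutes at maximum speed, and its plated descendants are tested for breeding true.

Here the genomes have already answered the question. A second organism abundant enough to account for one colony form would contribute its own DNA. Even another strain of the same species, which 16S sequencing might miss, would ordinarily show differences across the genome. Instead, both forms repeatedly yield one genome, with a single change that plausibly explains their appearance.

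Detergent dispersal is therefore unnecessary. Photograph both forms, state the medium and incubation time, and preserve stocks under one strain designation. Report the existing measurements, noting which form was used where this is known.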